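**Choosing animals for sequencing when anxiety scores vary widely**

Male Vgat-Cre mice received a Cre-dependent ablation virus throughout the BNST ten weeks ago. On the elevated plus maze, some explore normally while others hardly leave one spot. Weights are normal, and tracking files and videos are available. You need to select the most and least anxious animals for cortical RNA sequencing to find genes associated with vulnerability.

The usual fix is to rank by open-arm time and take the extremes. That could sort mice by seizure activity, which itself changes gene expression. This ablation can cause epilepsy within two months, and a motionless mouse may be ictal or postictal.

Before collecting tissue:

1. Score maze and transfer videos blind for facial movements, nodding, clonus and falls. Check for unexplained deaths.
2. Record synchronized video and EEG in ablated and control mice for several days at home and, above all, through transfer and testing in an unfamiliar maze. Use frontal and parietal screws, a cerebellar reference and 1 kHz sampling.
3. Compare immobile bouts with baseline and control EEG, looking for spikes and large discharges followed by flattening.
4. Report seizure incidence, and rank animals with and without the time from seizure onset to EEG recovery.

Novelty is only a suspected trigger, and the effect on scores is unmeasured, so see whether your ranking changes. Even a stable ranking may reflect chronic epilepsy. Keep seizure history with every sample, remembering that brief recordings miss events.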